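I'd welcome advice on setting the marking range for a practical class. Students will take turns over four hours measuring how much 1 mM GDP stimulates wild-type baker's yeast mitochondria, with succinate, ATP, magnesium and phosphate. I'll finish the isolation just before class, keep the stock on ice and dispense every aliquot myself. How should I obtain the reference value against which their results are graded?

Uneven pipetting of mitochondria by beginners would be most people's concern, but you are dispensing those yourself. Consider instead that a value assigned to newly prepared material must stay true for everyone who uses it later. When a material settles rapidly after it is made, an early reference describes a state that nobody else can reproduce, however carefully they work.

Your stock can respond to GDP with a roughly 2.3-fold rise on its first trace, and only about 1.25-fold thereafter. A quick demonstration run would thus set a target increment about five times what competent students will get. Drawing lots for turns wouldn't help, and you might wrongly decide that the preparation had died.

Do the first GDP trace yourself and display it separately as the initial response. Wait 15–30 minutes, then repeat the assay until two consecutive baseline-subtracted responses agree within your own repeatability. Allow time for this before anyone else starts. Build the marking range from traces at that settled level, remembering that a rise from about 195 to 245 nmol O/min/mg is small enough for slope-reading errors to matter. The plateau can last more than five hours, which should cover the class, but run one more trace after the last student to confirm it before you grade.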